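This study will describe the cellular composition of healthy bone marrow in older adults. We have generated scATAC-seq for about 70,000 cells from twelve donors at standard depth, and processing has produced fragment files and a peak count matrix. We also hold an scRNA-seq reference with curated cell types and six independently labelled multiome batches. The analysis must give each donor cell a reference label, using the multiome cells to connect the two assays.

The primary input will be gene activity, defined as fragments within the gene body plus 2 kb upstream and normalized the same way in multiome and donor cells. Peaks would preserve distal regulatory sites, and a multiome bridge does not require gene-level features. Nevertheless, most peaks have no reads in a given cell, and using them can raise classification error. We expect reduced sparsity to outweigh the missing enhancers, although that mechanism is unconfirmed.

Transfer will use Seurat bridge integration. We will supply gene activity as the bridge's ATAC modality, derive the ATAC reduction from it, project donor cells into that space, and assign reference labels.

Since the supporting evidence is narrow, we will validate before annotating. After reconciling reference and multiome categories, we will rotate each batch into the bridge role and classify the remaining five using only ATAC. Balanced error, the mean of the per-type misclassification rates, will decide between gene activity and peaks and among normalizations. Fine subtypes will be reported as provisional. The peak matrix will be retained for work on individual regulatory elements.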